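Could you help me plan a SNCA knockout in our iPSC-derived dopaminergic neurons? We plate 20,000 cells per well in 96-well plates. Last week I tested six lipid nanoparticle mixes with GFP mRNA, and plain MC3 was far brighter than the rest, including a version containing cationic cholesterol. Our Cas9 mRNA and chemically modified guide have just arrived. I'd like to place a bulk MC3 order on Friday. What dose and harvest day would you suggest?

Hold the bulk order until you have compared editing, and keep the dim mixes in the running. Even with a roughly fourfold GFP advantage, a particle can edit only half as well as a competitor, or worse. Your screen tested one short RNA, while a knockout needs a much longer message and a small guide active in the same neuron. The evidence for such reversals is narrow, so MC3 may still win. Here is how to find out.

1. Make small batches of every mix that was not plainly toxic, loading Cas9 mRNA and your SNCA guide at 1:1 by mass.
2. Give each well 125 ng total RNA in 100 µL. Add a lower dose in case saturation hides differences, and use at least three wells per condition.
3. Check viability and harvest for sequencing around day 14, since neuronal indels can keep accumulating that long.
4. Divide each mix's mean indel fraction by that of MC3 at the same dose.
5. Repeat the leading comparison with new particles and another differentiation, then order the best editor. If the gap is within batch variation, let toxicity and cost decide.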